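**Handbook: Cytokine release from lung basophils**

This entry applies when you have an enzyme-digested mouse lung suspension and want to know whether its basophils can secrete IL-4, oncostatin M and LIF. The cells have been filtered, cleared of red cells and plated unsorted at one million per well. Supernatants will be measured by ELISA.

1. Stimulate with anti-FcεRIα (MAR-1, 1 µg/mL), because it induces all three cytokines without priming, even from naive lungs.
2. Avoid relying on anti-CD200R3 (Ba13). At that concentration it can make responsive basophils appear silent, despite their Cd200r3 expression.
3. Harvest at 3 hours. By 24 hours, background is higher and LIF is no longer elevated.
4. Include unstimulated and isotype wells, since IL-4 above isotype is your evidence of activation.
5. Compare both antibodies on your first plate, because the evidence is limited and laboratories disagree.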